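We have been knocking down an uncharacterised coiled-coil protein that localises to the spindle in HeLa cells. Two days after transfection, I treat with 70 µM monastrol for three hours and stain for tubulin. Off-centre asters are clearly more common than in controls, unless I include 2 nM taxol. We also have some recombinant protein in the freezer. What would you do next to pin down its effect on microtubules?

Most people would order another siRNA, repeat the rescue, and call the protein a growth suppressor. That tests specificity while leaving direction open, because cells lacking a protein that builds microtubules can show this very phenotype.

I would put the effort into three experiments.

1. Leave control and knockdown cells on ice for an hour, add warm medium, and fix at intervals. Measure prometaphase spindle volumes, including time zero so that surviving remnants are not mistaken for quick regrowth.

2. Mix 1 µM protein with 1 mM GTP and 2.5–5 µM tubulin at 37 °C, where buffer and BSA controls stay unassembled. Read absorbance at 340 nm and verify filaments microscopically. Raise the tubulin until controls assemble to look for inhibition.

3. Assemble 12 µM tubulin for an hour without taxol, with up to 5 µM protein. Chill for 30 minutes, spin cold, and compare pelleted fractions against buffer.

Accept the direction that cells and purified protein share. How often asters mislead is unknown, and other groups' findings are mixed, so treat this as your own check.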